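Why would a cell make a protein in abundance and then fail to release it? Fly cells overexpressing Hedgehog need cholesterol to process it for export, and must get that from the medium. When supplies fall short, precursor piles up inside, and adding cholesterol raises secretion. Driving a process hard does not supply its other requirements.

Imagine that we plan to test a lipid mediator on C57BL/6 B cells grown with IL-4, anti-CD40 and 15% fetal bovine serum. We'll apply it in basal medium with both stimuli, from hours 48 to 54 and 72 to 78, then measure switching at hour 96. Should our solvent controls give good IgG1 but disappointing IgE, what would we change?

Look at where we keep the command but thin out the surroundings. A response that needs a helper from those surroundings will weaken although the command stays on. Our stimuli resemble the overexpressed gene, and serum holds our equivalent of cholesterol. We would see low IgE and wrongly decide that stimulation was too weak.

Our helper happens to be a signal rather than a reactant. Serum glucocorticoids boost IgE switching, and losing them for those two windows lowers IgE with little effect on IgG1. Put 100 ng/mL corticosterone into both windows, for mediator and solvent alike. Because extra signal can push IgE above normal, tune the dose to match cultures that never leave serum.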